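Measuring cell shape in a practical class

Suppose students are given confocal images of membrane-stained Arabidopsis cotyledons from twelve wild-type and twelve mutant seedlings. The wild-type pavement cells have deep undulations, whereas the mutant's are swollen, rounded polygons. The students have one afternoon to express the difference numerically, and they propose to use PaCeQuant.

Use the automated measurements as proposed. Hand outlining becomes necessary when a genotype resembles wild type, since extra lobing found by tracing can go unseen in a PCA of PaCeQuant output. Rounded polygons represent a pronounced loss of lobes, which the software reveals even in oversized cotyledon cells.

Process both groups alike, obtain circularity (4π × area / perimeter²) and solidity (area / convex hull area), and test each using seedling averages. Higher values generally indicate weaker lobing. The students should report those comparisons without retracing the cells.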